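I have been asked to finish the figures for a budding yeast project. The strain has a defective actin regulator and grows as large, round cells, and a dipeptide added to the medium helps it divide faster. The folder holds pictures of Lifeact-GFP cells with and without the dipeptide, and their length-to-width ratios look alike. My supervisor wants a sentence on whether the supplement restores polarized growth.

I cannot write that sentence yet. Lifeact changes actin turnover and might already have improved both groups, hiding a response. That precedent comes from fission yeast, so I must check here. I will measure mutant and wild type, tagged and untagged, with and without dipeptide. If tagging shifts the ratio or its response, I will trust untagged cells. Deleting the peptidase responsible for breakdown could also reveal an effect, judged against untreated deletion cells. A higher dose requirement would suggest feeding, while stronger rescue would implicate the intact dipeptide.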